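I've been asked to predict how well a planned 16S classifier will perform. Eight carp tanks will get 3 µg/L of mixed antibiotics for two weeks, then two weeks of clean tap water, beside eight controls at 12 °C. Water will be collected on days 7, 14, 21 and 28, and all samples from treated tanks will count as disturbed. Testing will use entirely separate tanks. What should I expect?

The usual fear is leakage between training and test data, but separate tanks take care of that.

What catches my eye is that one label covers both a stimulus and a long period after it. When material keeps leaving a system, the record of an event can leave with it. Counts of Anaplasma infections go wrong this way: the bacterial compartments being counted start emptying from their host cells, so a next-day count is too low.

My equivalent is the suspended community, which probably goes down the drain along with the drugs. Days 21 and 28 may therefore look like controls, and they make up half the positives. I expect mediocre accuracy and probably extra false alarms, which could persuade us that water is useless for monitoring.

The water's shift can fade within a week of washout even while skin remains altered. Separately, at doses this low it can take two weeks to become clear, so day 7 is doubtful too. The evidence for these timings is thin, and I'll check them in the training tanks. For each date, I'll run Bray–Curtis PERMANOVA against same-day controls and read effect size alongside significance. Day 14 gets labelled disturbed once confirmed, and day 7 stays out if ambiguous. Washout samples become "no detectable disturbance" unless excess divergence remains, with dosing history kept in another column.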